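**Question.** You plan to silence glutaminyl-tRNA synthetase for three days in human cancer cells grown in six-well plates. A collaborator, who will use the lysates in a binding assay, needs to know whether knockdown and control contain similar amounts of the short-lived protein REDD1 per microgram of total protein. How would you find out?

**Model answer.** An unstable protein is being sampled once after a long treatment. Such measurements can mislead when used to infer production, because abundance also depends on destruction. Indeed, for unknown reasons, REDD1 and phospho-eIF2α can look normal after this knockdown despite a fall of about 70% in synthesis. A claim about translation would require metabolic labeling.

The collaborator, however, needs only the amount in the tube. Translation may well be depressed, but a given quantity of REDD1 is the same quantity however quickly it was made. An ordinary immunoblot is appropriate. Load equal protein from replicate lysates, keep the signal within the linear range, normalize to a total-protein stain, and report the ratio of knockdown to control.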